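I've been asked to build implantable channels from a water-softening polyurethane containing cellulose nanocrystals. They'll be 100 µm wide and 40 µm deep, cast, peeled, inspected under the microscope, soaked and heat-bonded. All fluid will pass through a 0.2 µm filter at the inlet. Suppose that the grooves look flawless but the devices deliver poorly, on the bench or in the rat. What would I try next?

Particles in the feed are the usual suspect, but the filter removes those.

What bothers me is that I'd be certifying function from appearance, and doing so before the material meets its worst conditions. A sign of that kind can stay normal while a tougher requirement fails. After some drugs, Leishmania parasites still glow and exclude a death stain, yet mostly can't regrow, since neither signal tests division.

The flawless groove is my glowing parasite, and staying open when wet and warm is the untested ability. I could wrongly clear the molding step and waste months on connectors.

In poly(vinyl acetate)/cellulose nanocrystal films, faithfully cast channels retain only about 25–50% of their depth after soaking and bonding. Pressing the dry film on its mold at 90 °C for an hour preserves them, although implants still collapse at 100 µm wide and keep working at 50 µm. I can't assume those numbers for polyurethane.

First, then, I'll section devices after bonding and after removal from the animal. If depth goes during bonding, I'll try that pressing step on scraps, adjusting the temperature for this polymer, and compare bonded sections. If it goes in the rat, I'll try pressed 50 µm channels and test delivery over the full implantation period.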